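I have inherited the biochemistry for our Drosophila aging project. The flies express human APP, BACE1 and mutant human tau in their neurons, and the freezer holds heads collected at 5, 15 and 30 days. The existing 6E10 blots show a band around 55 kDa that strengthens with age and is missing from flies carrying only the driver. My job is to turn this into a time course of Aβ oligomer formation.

The driver-only flies lack all three human proteins, so they cannot tell me which one produces this band. In mice, mutant human tau without human APP can give a 6E10 band of this size. That evidence is thin, tau is only the suspected source, and I do not know whether it carries over to flies. The age trend settles nothing, since tau may accumulate too.

I therefore need flies expressing the same tau construct from the same driver, without APP. I will age and extract them identically and run them beside the experimental heads, APP/BACE1 flies without tau, driver-only flies and synthetic Aβ. One duplicate will get secondary alone. Another will get a total human tau antibody, because a blank control is only reassuring if it holds at least as much tau as my samples.

If the tau-only flies show the band, theirs cannot be human Aβ. I will keep the matching band out of my time course, without attempting a subtraction, while I compare tau-depleted and mock-depleted extracts and try Aβ end-specific antibodies.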